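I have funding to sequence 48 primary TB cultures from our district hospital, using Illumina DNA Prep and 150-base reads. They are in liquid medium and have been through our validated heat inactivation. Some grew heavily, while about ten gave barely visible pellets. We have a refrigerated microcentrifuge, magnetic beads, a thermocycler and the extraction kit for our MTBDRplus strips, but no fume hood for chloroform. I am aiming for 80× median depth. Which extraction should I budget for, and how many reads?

Budget for a pilot with your existing kit, GenoLyse, plus ethanol precipitation and beads. You might expect an alkaline lysate to be useless for a transposase that needs double-stranded DNA. In practice, the purified material can sequence comparably to CTAB DNA, so you may need neither chloroform nor a new kit.

Choose a few heavy cultures and a few faint ones. The evidence so far is narrow, and it cannot tell you how often your faint cultures will fail.

First, give the inactivated cells a saline wash and DNase treatment to lower the foreign DNA content. Follow the GenoLyse insert with the 95°C incubation extended to ten minutes, then clear the lysate at 21,000 × g for ten minutes.

Next, transfer 190 µL of supernatant to a tube containing 19 µL of 3 M sodium acetate, and mix in 1 mL of cold absolute ethanol. Chill for an hour at −20°C and pellet for ten minutes at 4°C. Rinse in 70% ethanol, let the pellet dry and take it up in 20 µL of water. Finish with 20 µL of AMPure XP beads. Do not assume that crude lysate would work without these steps.

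Before making libraries, check that a mycobacterial fragment of around 600 bp amplifies. This tells you more than yield does. Xpert buffer, for example, can give impressive quantities of DNA that fail both amplification and library preparation. Conversely, as little as about 10 ng of good extract may suffice.

For sequencing, calculate maximum mean depth as reads × length × mapped fraction ÷ 4.4 million. Four million reads at 80% mapping give about 109× before losses, and probably a median of 80–90×, so start with that allocation.

Finally, inspect library concentration, fragment size, mapping and depth, because PCR-positive extracts occasionally fail. If those hold up, adjust the read allocation and process the remainder.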